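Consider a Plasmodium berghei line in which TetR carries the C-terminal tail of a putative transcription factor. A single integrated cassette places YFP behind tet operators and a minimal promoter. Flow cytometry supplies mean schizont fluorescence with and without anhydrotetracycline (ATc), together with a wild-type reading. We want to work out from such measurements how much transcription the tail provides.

Untreated fluorescence has four sources: autofluorescence A, promoter leak L, expression B caused by bound TetR, and the tail's increment D. Thus F = A + L + B + D.

ATc dislodges TetR and tail together, ideally leaving A + L. The drop is therefore B + D. In P. berghei, B can make up essentially all of it, even for domains active in Toxoplasma. Replication merely sharpens the estimate of the sum.

Isolating D requires an untreated TetR-only line, which gives T = A + L + B. Then F − T = D. Since wild type supplies A, fold activation is (F − A) / (T − A), which equals one for an inert tail. When T approaches A, the ratio becomes unstable, so use F − T.

The shared terms cancel only if both lines are single-copy and match in locus, promoters, reporter, stage and TetR protein level. B must be measured, because it is unexplained and known from one reporter design.

The tail is demonstrably active only when F significantly exceeds T across independent experiments. The ATc drop separately describes switching.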